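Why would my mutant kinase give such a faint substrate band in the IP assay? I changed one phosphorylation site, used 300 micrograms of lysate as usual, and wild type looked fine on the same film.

My first suspicion is that the mutation really has reduced activity, particularly if the site is in the activation loop, where many kinases need a phosphate to work. Alanine there often leaves very little activity, and aspartate or glutamate may not substitute well. However, 300 micrograms of lysate doesn't guarantee equal kinase on the beads, so check that before believing the result.

The quickest test is to blot the input, unbound fraction and IP for the kinase, with wild type alongside. If you kept the assay membrane, you may be able to probe that. Use a light-chain-specific secondary if the kinase runs near the 50 kDa heavy chain.

If the mutant is low in the input, it is poorly expressed or unstable. Adjust the DNA or lysate amount until the IPs match, making up total protein with untransfected lysate. If the input is normal but the IP is weak, the mutation may have disturbed the antibody's epitope, so use a tag or an antibody against another region. If both IPs contain equal kinase, the activity loss is probably real, through impaired activation, loss of a binding partner or disruption by the new residue itself.

For the repeat, run wild type, mutant, a kinase-dead version and a control IP together, with fresh phosphatase inhibitors in the lysis buffer. Sample at about 5, 15 and 30 minutes at 30 °C to find the linear range, and stain the substrate to confirm equal loading. Beads are easily lost during washes, so measure the kinase in the reactions themselves and divide the substrate signal by that. A phosphorimager or digital imager is better for this than film, which exaggerates differences in faint bands.

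If the defect holds over three experiments, resequence the whole coding region to exclude a second mutation, then try a different substitution. If you changed serine to alanine, glutamine is one option, since it stays polar and may preserve resting activity, unless that itself needs the phosphate. Check it against unstimulated wild type first. Rescue by a phosphomimetic would support a need for the phosphate, while failure leaves open that the original side chain matters.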